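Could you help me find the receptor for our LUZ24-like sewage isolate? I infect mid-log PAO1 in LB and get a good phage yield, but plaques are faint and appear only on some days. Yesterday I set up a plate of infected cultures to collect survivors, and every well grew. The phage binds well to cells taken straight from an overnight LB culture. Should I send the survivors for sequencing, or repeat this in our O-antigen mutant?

You measured binding on overnight cells, but you infect exponential ones. Related phages use the polysaccharide Psl, which is plentiful after overnight growth in LB and roughly tenfold scarcer during exponential growth there. Your wells are probably full of sensitive cells that escaped infection.

Change the medium before the strain. Removing O-antigen may improve killing, but it can also change which mutants emerge, favouring some that still bind phage.

1. Find conditions that clear the parent. Compare LB with MOPS containing 20 mM acetate, calcium and iron, using exponential cells at 10⁵ CFU/mL, with and without phage at an MOI of 1. Read optical density for 24 hours at 37°C. Sputum medium and low oxygen with nitrate are fallbacks.
2. Divide the infected curve's area by the uninfected area. Take a medium with a low ratio and visible clearing, and stay in it for precultures, selection, streaking and all later tests. I expect acetate to work, but laboratories report mixed results and the link to Psl abundance is correlational, so check it with your isolate.
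3. Dilute cells from OD600 0.5 into 90 wells, each holding 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Seal and shake at 37°C for 36–48 hours.
4. Count the clear wells, K, and calculate mutant frequency as −ln(K/90)/N, where N is cells per well. Aim for 20–80 clear wells. Should all grow again, retest survivors, lowering N if they are resistant and revisiting conditions if they are sensitive.
5. Take survivors from independent cultures through three streaks, confirm resistance, and sequence them together with your parent stock.
6. Allow ten minutes of adsorption at an MOI of 0.01, then titre free phage. The parent should remove most of it and receptor mutants almost none. Name the receptor only when complementation restores adsorption and plaquing.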